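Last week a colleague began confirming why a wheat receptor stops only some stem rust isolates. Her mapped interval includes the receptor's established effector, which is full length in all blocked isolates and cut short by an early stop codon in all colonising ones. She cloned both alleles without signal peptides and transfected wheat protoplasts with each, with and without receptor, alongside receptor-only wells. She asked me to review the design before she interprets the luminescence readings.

The most important check is whether the recognised effector lies in the interval and varies with the phenotype. Hers does both, since the early stop separates colonising from blocked isolates. Her pairwise design is therefore appropriate.

I would have asked for more if the colonising isolates had expressed an intact effector encoded elsewhere. Mapping could then have located a suppressor, which would appear inactive when paired with receptor. Finding it would require adding each allele to receptor plus effector and looking for restored signal. Nothing in her genetics calls for those wells.

She should proceed by dividing each reading by the receptor-only baseline from the same protoplast preparation, after confirming that neutral DNA equalised the transfections and that receptor alone was tolerated. The full-length allele should lower the signal only when receptor is present, while the truncated allele should leave it near baseline. If that pattern holds in independent preparations, she can report ordinary loss of recognition. Any further allele found later will need its own test.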